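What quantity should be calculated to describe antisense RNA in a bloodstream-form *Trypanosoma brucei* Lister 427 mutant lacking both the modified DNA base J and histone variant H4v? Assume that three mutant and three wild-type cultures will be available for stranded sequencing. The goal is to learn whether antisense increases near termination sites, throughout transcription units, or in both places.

Begin with what a library counts. For window w, strain s and preparation p, the normalized antisense signal is approximately

S(w,s,p) = Σ e(i,p) × A(i,w,s) + b(w,s,p).

Here A is the abundance of antisense RNA species i, e is its relative recovery, and b is any background. The sum runs over species.

Two consequences follow. First, changing preparation can change the signal without any change in biology. Indeed, wild-type antisense in these cells reads about ten to a hundred times higher after rRNA depletion than after poly(A) selection. Strains must therefore be compared at fixed p:

R(w,p) = S(w,mutant,p) / S(w,wild type,p).

Second, and more importantly, taking this ratio need not remove the influence of preparation. Recovery generally does not cancel from a sum whose terms change unequally, and neither does background. One preparation's R cannot be assumed to stand for the other's.

In bloodstream Lister 427, the ratios do differ. J loss yields peaks near termination sites only with poly(A) selection, while H4v loss yields a unit-wide ratio approaching two only with depletion. The double mutant shows peaks in the former and a broad rise in the latter. The probable reason is that selection recovers a small antisense pool with its own response, although kit effects such as wrongly assigned strands could contribute. Either way, both ratios are needed.

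1. Split each culture's DNase-treated RNA between the two stranded preparations, adding the single mutants as controls if available.
2. Count reads opposite to each unit's direction in 5 kb windows, moving 1 kb at a time.
3. Calculate S = 1,000,000 × count / total mapped reads, and average across cultures.
4. Calculate R for each preparation and plot it against unit boundaries.

Since A is an abundance, R describes steady-state RNA and does not by itself measure readthrough. Report both profiles as antisense changes, with peaks and broad increases scored separately.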